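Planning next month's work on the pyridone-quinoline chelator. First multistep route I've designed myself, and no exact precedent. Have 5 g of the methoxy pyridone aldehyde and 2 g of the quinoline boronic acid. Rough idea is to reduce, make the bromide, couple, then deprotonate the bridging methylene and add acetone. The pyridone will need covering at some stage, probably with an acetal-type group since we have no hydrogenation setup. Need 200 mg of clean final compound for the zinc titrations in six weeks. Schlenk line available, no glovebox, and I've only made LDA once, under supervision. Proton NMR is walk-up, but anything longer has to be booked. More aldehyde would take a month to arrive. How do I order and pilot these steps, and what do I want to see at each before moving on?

Protect first, since the free pyridone would interfere with bromination and lithiation. Aim for oxygen, as the N-protected isomer may deprotonate yet fail to add to ketones. I'd use chloromethyl ethyl ether (3 equiv, a carcinogen) and DIPEA (2 equiv) in dry DMF. Silver carbonate or less polar solvents can favour nitrogen here. Pilot each step on 50–100 mg and reserve half the aldehyde.

- In week one, separate the isomers, confirm O-protection by booked HSQC (acetal carbon near 90 ppm, versus 75 for N-protection) and test removal with TFA.
- In week two, reduce with NaBH₄, looking for loss of the aldehyde proton. Brominate with CBr₄/PPh₃, check the acetal survives, and couple immediately, looking for a methylene singlet around 4–4.5 ppm.
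- In week three, practise LDA on 2-benzylpyridine, then require clean D₂O labelling of your substrate before trying dry acetone. Quench cold, since addition can reverse. Judge by NMR, as anion colour doesn't guarantee addition.
- In week four, pilot the final deprotection, watching for dehydration or acetone loss.

That leaves two weeks for scale-up and purification.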